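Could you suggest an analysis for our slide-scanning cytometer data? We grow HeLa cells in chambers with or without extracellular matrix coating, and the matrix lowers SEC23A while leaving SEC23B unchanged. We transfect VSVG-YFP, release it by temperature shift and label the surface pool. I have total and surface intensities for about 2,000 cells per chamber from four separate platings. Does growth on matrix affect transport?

These intensities come from cells that took up different amounts of plasmid and so stockpiled different amounts of cargo in the ER. On release, SEC23B can probably clear a small stockpile despite reduced SEC23A, whereas a large one exposes the shortage. A chamber average mostly describes modest expressers and could look normal, even after matching expression.

Keep every healthy YFP-positive cell, however bright, including those lacking surface label. Confirm that the scanner was not saturated, subtract backgrounds and divide surface by total signal.

Before comparing chambers, define high expression as the top fifth of each plating's uncoated control, and split the rest into low and medium. Use those same thresholds on matrix. Report R, the matrix median divided by the uncoated median, for each class, with high as your main endpoint. Across platings, test both log R and log R(high) − log R(low) against zero.

Bright cells might lose about a quarter of their transport and the others little. Support for that estimate is slim, so vary the threshold and confirm similar expression within classes. Endogenous cargo would need its own test.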